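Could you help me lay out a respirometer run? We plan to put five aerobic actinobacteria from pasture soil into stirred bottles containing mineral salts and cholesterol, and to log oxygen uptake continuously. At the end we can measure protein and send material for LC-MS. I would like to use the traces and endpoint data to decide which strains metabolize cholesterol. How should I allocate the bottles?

An oxygen trace reflects what a strain does in that particular medium, and some actinobacteria metabolize cholesterol only when the medium includes a carrier that suits them. This is known from growth and steroid removal in cultures. Expect it in your bottles too, where one formulation could leave a real degrader at baseline.

Spend your bottles chiefly on different ways of supplying the cholesterol.

1. For each strain, prepare 0.5 mM cholesterol with no carrier, with 1% methyl-β-cyclodextrin, and with 0.2% tyloxapol. Some strains accept only one of the two, for reasons that remain unsettled. If channels are scarce, use successive runs and carry forward only the negatives.

2. Treat those percentages as first guesses. Before the main run, confirm that each strain grows normally on a familiar substrate with each carrier present, and use less if it does not.

3. Duplicate every bottle. Give each formulation its own inoculated control without cholesterol and its own sterile control with cholesterol. Cells might respire the carrier, so a plain mineral blank will not do.

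4. At harvest, assay protein and extract the whole culture, including cells and solids, for cholesterol and its products. Use this chemistry to confirm what the traces suggest.

5. Rerun strains that are still inactive with a second organic substrate in all three formulations, adding it to the controls as well. Certain strains require both a supplement and a carrier. Respiration of the supplement may swamp the cholesterol signal, so judge this round by LC-MS.

6. Describe removal with the supplement as metabolism. Claim growth on cholesterol only where unsupplemented bottles lose cholesterol and build more protein than their cholesterol-free controls.

Release a strain's channels as soon as one formulation gives a repeatable positive against its controls. For strains that never respond, state that no metabolism was detected and name the six formulations.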